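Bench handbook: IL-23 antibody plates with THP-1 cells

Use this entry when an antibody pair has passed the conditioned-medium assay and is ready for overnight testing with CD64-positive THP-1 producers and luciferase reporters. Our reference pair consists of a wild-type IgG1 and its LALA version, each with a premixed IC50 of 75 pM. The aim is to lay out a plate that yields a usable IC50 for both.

1. Budget for a LALA IC50 near 750 pM, because cytokine released continuously beside reporters appears harder to block than premixed cytokine.
2. Keep the wild-type estimate near 75 pM, because CD64 anchoring only makes up for that added difficulty.
3. Prepare twelve threefold dilutions from 150 nM, because LALA could reach 1.5 nM and a series built around baseline may miss full inhibition.
4. Run premixed controls alongside and record each antibody's fold shift, because these expectations rest on limited evidence.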